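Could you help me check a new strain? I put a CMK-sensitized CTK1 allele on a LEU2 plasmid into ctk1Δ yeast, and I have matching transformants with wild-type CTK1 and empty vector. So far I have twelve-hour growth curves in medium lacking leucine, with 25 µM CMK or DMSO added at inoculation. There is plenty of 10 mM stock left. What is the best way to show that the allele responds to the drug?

Make a spot assay your deciding test. One dose in liquid can begin wearing off after roughly a cell cycle, leaving most of a twelve-hour curve uninformative. Drug in agar can hold back dilute cells for days.

1. Dilute your stock 1:1,000 into cooled agar lacking leucine to get 10 µM CMK. Make matching 0.1% DMSO plates.
2. Bring all three transformants to equal density and spot threefold series down to isolated colonies.
3. Keep one set at 30°C for two to three days. Keep another at 16°C, where the Ctk1 defect is clearest, until the controls form colonies.
4. Compare each transformant with itself on DMSO. Ctk1 is nonessential, so look for smaller colonies resembling the empty-vector strain, with wild type unchanged.
5. Blot a substrate just before and 15 minutes after giving log-phase cultures 20 µM CMK. If you need longer exposure, try dosing all strains every 20–30 minutes and blot again.

Not every lab sees the same fading, so follow a single dose through 90 minutes to establish your own window.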